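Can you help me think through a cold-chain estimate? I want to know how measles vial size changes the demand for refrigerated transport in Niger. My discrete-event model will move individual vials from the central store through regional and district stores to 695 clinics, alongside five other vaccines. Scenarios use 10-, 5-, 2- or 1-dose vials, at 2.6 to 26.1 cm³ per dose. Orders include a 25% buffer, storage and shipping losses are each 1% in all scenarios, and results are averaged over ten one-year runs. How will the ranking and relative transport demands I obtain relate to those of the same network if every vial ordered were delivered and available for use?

Lost vials trigger replacement orders, so your model will request slightly more transport than a loss-free network would. Could that distort the comparison? At 1% for storage and 1% for shipping, the extra is roughly 2%, or several percent if losses recur at each tier. The same rates apply to every vial size, so they largely cancel in the ratios. They might occasionally tip a nearly full vehicle over capacity, but they are small beside a tenfold range in measles volume per dose.

You should therefore obtain the same ranking and very nearly the same relative transport demands as with no losses, with absolute volumes a few percent higher.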